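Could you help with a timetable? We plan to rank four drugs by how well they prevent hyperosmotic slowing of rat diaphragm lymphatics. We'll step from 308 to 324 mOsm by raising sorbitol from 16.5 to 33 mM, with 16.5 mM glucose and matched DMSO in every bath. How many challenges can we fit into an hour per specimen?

Solvent effects would be most people's worry, but your DMSO is matched. What concerns me is the concentrated additive assumed to be passive, because small chemical effects grow with quantity. Phosphate added just to hold pH can greatly strengthen an organic acid's inhibition of bacteria, possibly through ionic strength. Your sorbitol would probably deepen the slowing too, so a drug that merely counters sorbitol could top the ranking.

Even without an osmotic change, substituting 33 mM sorbitol for glucose nearly halves these vessels' frequency. Use mannitol at your planned concentrations, and book one challenge per specimen, because it gives only about twenty dependable minutes: five for baseline and fifteen for the step. Reserve an initial session to compare your glucose with 5 mM, as excess glucose can suppress contractions, and to validate mannitol at a non-suppressive level. Do all equilibration and drug pretreatment in glucose-only solution.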